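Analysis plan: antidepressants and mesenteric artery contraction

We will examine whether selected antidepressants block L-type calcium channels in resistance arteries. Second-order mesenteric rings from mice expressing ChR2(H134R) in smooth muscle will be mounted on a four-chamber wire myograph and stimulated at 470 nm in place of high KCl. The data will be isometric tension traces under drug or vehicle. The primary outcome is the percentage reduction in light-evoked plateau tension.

Intensity will be fixed before any antidepressant is tested, according to how completely nifedipine prevents contraction. Choosing it for maximal force would bias the outcome toward no effect, because brightly lit rings contract almost fully despite L-type block. Calcium entry through ChR2 is the likely cause, though the evidence is pharmacological. Rings without ChR2 cannot control for it.

**Calibration.** We will measure irradiance at the ring position in each chamber and confirm stability down to 0.01 mW/mm², fitting neutral density filters as needed. Continuous seven-minute exposures will allow tension to plateau. They will span about 0.01 to 7 mW/mm², with dense sampling below 0.2. The series will be repeated in 1 µM nifedipine, which must nearly abolish KCl contraction.

**Model.** Each curve will be fitted as T = Tmax/[1 + (EL50/I)^s], where T is evoked tension, Tmax is its maximum, I is irradiance, EL50 is half-maximal irradiance, and s is slope. The blockable fraction at each irradiance will be 1 − T(nifedipine)/T(control).

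**Decision rule.** The ceiling will be the greatest irradiance with a blockable fraction of at least 0.95. We will operate below it, although force will be submaximal. Aortic settings will not be borrowed, since mesenteric vessels may need a few times more light. Because ChR2 conducts protons and can alkalinize cells, any setting over 0.1 mW/mm² will also require verification of stable intracellular pH. A change of vessel, line, or rig will trigger recalibration.

**Testing.** Fresh rings will receive drug, vehicle, or nifedipine. Inhibition will be calculated as 100 × [1 − T(drug)/T(vehicle)]. Runs with substantial contraction remaining in nifedipine will be repeated at lower irradiance. Each drug will be checked for stability under blue light.

**Interpretation.** Hits will remain provisional until confirmed by calcium current recordings, since actions on TMEM16A, TRPM channels, or IP3 receptors may also reduce tension.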